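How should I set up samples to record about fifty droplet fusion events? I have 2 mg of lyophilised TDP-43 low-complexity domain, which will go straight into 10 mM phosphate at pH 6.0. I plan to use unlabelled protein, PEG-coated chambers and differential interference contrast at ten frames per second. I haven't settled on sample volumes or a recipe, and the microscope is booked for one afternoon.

Best answer: People often worry that a fluorescent dye will alter fusion, but your protein carries none.

I would think harder about how much of a self-associating material to put in a given volume. Packing in more seems to promise more events, but it can lock molecules into clusters that contribute little. Simulators see this when they use concentrated aromatic probes to open protein pockets: the probes stack on one another, leaving fewer free to work.

Your protein likewise binds itself, and fusion is the work you need from it. Dissolve it in the smallest possible volume and you could record nothing, then wrongly decide that the batch cannot make liquid droplets.

With this domain, extra protein can shrink the droplets and stop them merging. Overly strong contacts between helices are a proposed reason, but that is unproven. Start at about 40 μM, where you can expect fusing droplets of 2–4 μm. By 100 μM they are below 1 μm and only stick together.

Those figures rest on one tagged construct, so bracket with 20 and 80 μM. Match the final pH, because the powder brings residual acid, and image at equal ages. Choose by droplet size and the fraction of contacts that merge. A nearly clear sample may be far above saturation, so before adding powder to one, dilute a portion with the same buffer and give it several minutes. It may turn cloudier and grow bigger droplets.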